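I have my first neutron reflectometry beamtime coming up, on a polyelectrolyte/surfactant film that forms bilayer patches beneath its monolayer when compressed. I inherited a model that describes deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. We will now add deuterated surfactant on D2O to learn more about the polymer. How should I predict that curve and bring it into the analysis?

Prepare for a range of curves, including one without patches. Simply swapping scattering length densities assumes that coverage survives isotopic substitution. Yet coverage of around 40% in your two existing contrasts could be undetectable in the third.

Simulate the new contrast first with only the monolayer and its bound polymer, deleting both the bilayer and the polymer beneath it. Deuterated bilayer almost matches D2O, so that lower polymer supplies most of the patch signal. Then scan every contrast from zero to above your inherited coverage.

When fitting, share chain, headgroup and bound-polymer parameters, keeping chains and headgroups equimolar. Share the extended layers' thicknesses too, but free their volume fractions by contrast, allowing zero. Try this before altering the bound polymer, and retain it only if it clearly beats a fully shared fit.

Check total surfactant against the low-Q air-contrast-matched data, which vouch for that composition alone. Describe zero as "no extended structures resolved". The effect is not established for every mixture, so check yours with repeat films and ellipsometry on each composition.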